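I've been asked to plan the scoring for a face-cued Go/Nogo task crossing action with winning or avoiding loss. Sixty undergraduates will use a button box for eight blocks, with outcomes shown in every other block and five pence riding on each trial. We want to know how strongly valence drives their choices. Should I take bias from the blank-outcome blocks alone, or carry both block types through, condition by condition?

The first option assumes that I can take information away without disturbing what I'm measuring. But people who can't see their effect on events may lean on what the cues predict, or may just become reluctant to act. Either would make the probe a manipulation.

For this task, the evidence is thin but has a direction. Without feedback, pressing falls about seven points for loss cues and one for win cues. Bias grows by about 40% while overall accuracy edges up, so I could mistake an enlarged score for a cleaner one.

I'll keep both block types and predict more bias without feedback. I'll fit accuracy against action, valence, block type and centred block number, with their interactions, and plot all four conditions. If go-to-win stays near ceiling while pressing falls elsewhere, I'll report caution alongside lower perceived control as a possible cause.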